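Dear student,

A microbiologist would naturally assume that a strain either survives blood serum or doesn't. Yet a probiotic E. coli that serum kills after growth in rich broth can multiply in it after growth in minimal medium.

Similarly, rat insulin-producing cells divide when given glucocorticoids soon after isolation, but can stop responding within a week of serum-free culture, though still alive. Neither mechanism is known, but both assays report partly on what came before them. Now consider your plan.

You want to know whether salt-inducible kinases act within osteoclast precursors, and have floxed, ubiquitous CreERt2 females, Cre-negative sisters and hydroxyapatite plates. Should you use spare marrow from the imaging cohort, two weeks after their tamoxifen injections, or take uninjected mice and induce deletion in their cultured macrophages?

The spare samples differ in their past as well as their genes, and uniform medium needn't erase a past. The mutant mouse is your broth, or your week of waiting. Its marrow makes more osteoclasts, which you would credit to kinase loss within them.

Take the second route. Deleting these kinases in culture has no detectable effect, so the animal's influence may account for the entire excess, and the spare marrow cannot support an intrinsic role. Before RANKL, give half of each preparation 300 nM 4-hydroxytamoxifen for 72 hours and half vehicle. Verify deletion by genomic qPCR, and subtract any drug effect in the Cre-negative cells from that in the Cre-positive ones.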